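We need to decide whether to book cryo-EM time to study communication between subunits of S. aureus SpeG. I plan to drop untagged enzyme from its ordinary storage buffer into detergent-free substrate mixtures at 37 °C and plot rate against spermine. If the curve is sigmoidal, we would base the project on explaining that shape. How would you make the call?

Your enzyme first meets spermine as the reaction starts, in warm buffer without detergent. That protocol gives sigmoidal curves. They become hyperbolic, with apparent efficiency over a thousandfold higher, when you combine spermine pre-incubation, 0.01% Triton X-100, 22 °C, far less enzyme (about 1 nM) and more acetyl-CoA (1 mM, added last). The responsible change is unknown, so apply them all and record the conditions and mixing order. Test enzyme kept polyamine-free under identical conditions before attributing anything to pre-incubation. Do not book microscope time on the original curve alone.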